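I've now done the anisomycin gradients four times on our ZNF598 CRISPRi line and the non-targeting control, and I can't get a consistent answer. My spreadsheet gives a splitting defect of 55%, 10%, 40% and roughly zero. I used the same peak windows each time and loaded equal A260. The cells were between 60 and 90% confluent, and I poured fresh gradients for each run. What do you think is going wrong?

My best bet is that the calculation is magnifying ordinary variation. Subunit and polysome peaks also depend on initiation and growth, so each line needs a matched untreated profile. These four runs don't yet establish or exclude a defect.

1. Check the scoring first, since that needs no new samples. Fixed windows misassign area when peaks shift between gradients. Align the traces on 80S, subtract a blank, set boundaries at the troughs and normalise to total ribosomal area. If your percentage divides by the control's small anisomycin response, plot the raw values instead. Leave out any halfmer shoulders, which anisomycin can produce even without ZNF598. Score polysome loss and the gains in 60S and 80S, checking that they agree. Knockdown should blunt all three, though perhaps less than a knockout would.

2. Growth state is next, as 60 to 90% confluence can change ribosome loading and therefore collisions. Harvest both lines at 60 to 70%, feed two hours beforehand, and time a single anisomycin batch precisely.

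3. Knockdown may vary or fade with passage. Blot leftover lysates for ZNF598 and eS10 ubiquitination, and return to an early vial if either has recovered.

Next, run one lysate on three gradients. Disagreement points to the gradients or scoring, while agreement points to the cultures or harvest.

For a second readout, treat with about 0.1 to 0.2 µg/ml anisomycin for 15 minutes, digest lysates with micrococcal nuclease and quantify resistant disomes, which should increase with knockdown. If that remains noisy, use a poly(A) stalling reporter by flow cytometry.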